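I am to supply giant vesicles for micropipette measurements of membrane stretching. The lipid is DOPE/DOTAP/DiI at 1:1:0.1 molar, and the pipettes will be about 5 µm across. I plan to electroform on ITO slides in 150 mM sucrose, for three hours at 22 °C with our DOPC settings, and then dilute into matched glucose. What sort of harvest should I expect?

These conditions are borrowed from another material, and my only justification is that both main lipids are fluid at 22 °C. That leaves an ingredient out. Something added to make a sample visible also has to pack into it, and a few percent can tip a finely balanced material into another structure. It can remain fluid while losing the arrangement that a procedure relies on.

Electroformation relies on bilayers that can peel apart. Equimolar DOPE/DOTAP stays lamellar from 4 to 60 °C, but my DiI comes to nearly 5 mol%. With that much aromatic dye, connections can form between bilayers by 20 °C, and they probably stop the film from swelling. So I should expect essentially nothing to aspirate, and I could easily waste days blaming the positive charge. Plasma cleaning and a stronger field would give me only a few multivesicular objects.

I need a temperature at which the whole mixture, DiI included, is lamellar, and the working value found by experience is 3 ± 1 °C. I will dry the film on nitrogen-plasma-cleaned slides and hold the chamber there for all three hours, stepping the amplitude up from our DOPC value in successive cold runs. Then I will transfer into glucose, wait 30 minutes at 20 °C, and choose vesicles for aspiration from those that have settled.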